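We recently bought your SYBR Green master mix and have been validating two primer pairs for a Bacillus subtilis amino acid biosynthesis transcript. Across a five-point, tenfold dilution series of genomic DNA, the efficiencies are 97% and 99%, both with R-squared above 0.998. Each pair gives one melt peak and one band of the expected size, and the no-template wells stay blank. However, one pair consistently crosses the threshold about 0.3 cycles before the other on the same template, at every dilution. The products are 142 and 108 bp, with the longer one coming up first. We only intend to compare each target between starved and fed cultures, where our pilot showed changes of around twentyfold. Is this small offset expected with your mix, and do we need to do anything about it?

Yes, an offset of 0.3 cycles is normal with SYBR Green chemistry, and you don't need to do anything about it. Your efficiencies, linearity, single products and blank controls show that both assays are working well.

The likeliest explanation is product length. A longer amplicon binds more dye per copy, so it reaches the fluorescence threshold slightly sooner. Your 142 bp product is about 1.3 times the length of the 108 bp one, which predicts a lead of roughly 0.4 cycles, close to what you see. The constant gap across the dilutions fits this too, since a meaningful efficiency difference would make it widen or narrow.

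Because you are comparing each target with itself between starved and fed cultures, the offset appears in both Cq values and cancels out. Your twentyfold change corresponds to about 4.3 cycles and will be easy to measure with either pair. Keep the primer concentrations and cycling conditions as they are, and use the same threshold for all samples within each assay. The standard delta-delta Cq calculation is appropriate, provided your reference assays have similar efficiencies. If both pairs measure the same transcript, you can simply choose one for routine use.

For the main experiment, use at least three independent cultures per condition, with duplicate or triplicate wells, and put matched starved and fed samples on the same plate. Dilute the cDNA so that both fall within your validated Cq range. Treat the RNA with DNase and include controls without reverse transcriptase, since residual genomic DNA would inflate the lower signal and shrink the apparent change. Ideally, those controls should be blank or at least five cycles later than their samples.

If you haven't chosen reference genes yet, check two or three for stable Cq values at equal RNA input, because amino acid starvation triggers the stringent response and alters many common housekeeping transcripts. Otherwise, you are ready to run your samples.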